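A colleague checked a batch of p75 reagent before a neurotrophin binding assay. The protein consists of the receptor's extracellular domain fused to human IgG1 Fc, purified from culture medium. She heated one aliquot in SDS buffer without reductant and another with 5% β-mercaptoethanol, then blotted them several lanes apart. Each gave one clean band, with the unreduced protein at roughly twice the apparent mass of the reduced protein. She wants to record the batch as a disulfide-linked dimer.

Her preparation is appropriate, and so is her conclusion. Leaving out reductant becomes a concern with the membrane-bound C-terminal fragment of p75, which can smear and show too little monomer, probably through aggregation. For that fragment, 1% β-mercaptoethanol can clean up the lane while leaving the transmembrane Cys257 linkage intact.

Her protein is a secreted ectodomain fusion. It lacks the transmembrane segment, and its chains are joined by disulfides in the Fc hinge. The clean unreduced lane also gives no sign of a smear that needs correcting. Hinge disulfides are accessible, so adding even 1% β-mercaptoethanol could break them and create monomer that was never in the stock.

She should keep the ordinary pair of conditions, using no reductant to see the assembled protein and full reduction to see its individual chains. Spacing the lanes was sensible because β-mercaptoethanol can spread into neighboring samples. She can record the batch as predominantly disulfide-linked dimer, note both buffer compositions and proceed to the binding assay.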